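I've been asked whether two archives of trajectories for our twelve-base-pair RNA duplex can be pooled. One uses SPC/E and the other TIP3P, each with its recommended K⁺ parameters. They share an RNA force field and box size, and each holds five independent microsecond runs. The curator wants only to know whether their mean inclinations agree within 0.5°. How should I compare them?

The archives are labelled by one ingredient but differ in two. Whenever changes travel together, the named one can get credit for its companion's work. Here the K⁺ supplied for SPC/E binds the major groove and phosphates more, and is the likely main reason for higher inclination in that water. To blame hydration, I'd first have to swap ion sets and count bound ions.

But that mistake needs a claim about cause, and the curator is making none. A one-degree gap forbids pooling whichever ingredient produces it.

So I'll compare the archives as they stand. I'll average inclination in each run, omitting two pairs at each end, and calculate a confidence interval for the difference from the run means. I'll recommend pooling only if it lies wholly within ±0.5°.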